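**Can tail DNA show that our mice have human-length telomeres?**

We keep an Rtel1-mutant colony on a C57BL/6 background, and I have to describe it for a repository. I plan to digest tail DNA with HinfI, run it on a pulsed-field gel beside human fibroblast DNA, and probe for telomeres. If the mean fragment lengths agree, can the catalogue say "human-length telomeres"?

**Best answer:** That wording needs sequencing behind it. In tail from these mutants, the gel mean can sit about 10 kb above the sequenced median repeat length, probably because some fragments include long subtelomeric stretches lacking HinfI sites. The human gap can be about half as large, so level smears can conceal much shorter mouse repeats. That false match is known only for one pair of fibroblast lines, but the large mouse gap does extend to your tissue.

Prepare 10–20 µg of high-molecular-weight DNA from both mouse and human material, or 1–10 µg each if multiplexing, and use the long-read method NanoTelSeq. To limit bias from truncated molecules, order the reads from longest to shortest and retain those exceeding the running median telomere length plus 100 nucleotides. Then compare median repeat lengths.

Is that guaranteed to give the true lengths? No. Its accuracy against standards of known length is unestablished, and it may favor short molecules. It does measure the repeats directly, so sequence both samples before writing the catalogue entry.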